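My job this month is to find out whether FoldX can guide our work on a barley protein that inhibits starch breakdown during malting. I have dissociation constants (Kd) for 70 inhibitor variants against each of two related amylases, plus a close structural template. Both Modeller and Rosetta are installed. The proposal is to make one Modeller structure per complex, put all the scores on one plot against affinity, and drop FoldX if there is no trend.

What would a shapeless plot actually tell me? It would reflect the model builder as well as the score. With VRC01 antibody variants on two related antigens, swapping Modeller for Rosetta roughly doubles FoldX's correlation with affinity. I can't carry that factor over to barley, but anything similar would make me blame FoldX unfairly.

So I need both builders. I'll set aside 15 variants and use 55 covering weak to tight binding. Each complex gets ten models from each program, with matching template, minimization and RepairPDB side-chain repair. I'll average the scores and correlate them with binding free energy, RT ln Kd, extending to twenty models if the correlation hasn't levelled off.

Each amylase also needs its own plot, since a score offset between enzymes could even reverse a combined trend.

Then I'll bootstrap the variants for an interval on the difference between builders, requesting more measurements if it is too broad. If the difference is clearly minor, I'll keep the cheaper program and change scores only if both do badly. If one clearly leads, I'll pair it with FoldX and confirm on the untouched 15.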